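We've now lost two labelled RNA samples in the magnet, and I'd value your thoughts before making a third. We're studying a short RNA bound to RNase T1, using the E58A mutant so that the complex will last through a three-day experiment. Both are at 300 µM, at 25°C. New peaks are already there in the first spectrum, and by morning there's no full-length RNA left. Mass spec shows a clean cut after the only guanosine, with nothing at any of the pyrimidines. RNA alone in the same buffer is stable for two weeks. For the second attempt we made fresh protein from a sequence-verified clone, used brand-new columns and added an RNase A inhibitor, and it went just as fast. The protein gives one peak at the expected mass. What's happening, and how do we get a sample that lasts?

Your E58A protein is almost certainly doing the cutting. Cleavage after guanosine is T1's signature, and this mutant retains residual activity. At 300 µM and 1:1, a single turnover destroys the sample.

I'd order the RNA with 2'-fluoroguanosine at that position, which removes the attacking hydroxyl while keeping an RNA-like sugar. Deoxyguanosine is cheaper and also uncleavable, but changes the sugar pucker. Either can alter affinity, so check binding with a short HSQC titration.

If you need the native hydroxyl, try adding H92A and lowering the temperature, though even slight activity could matter over three days. EDTA won't help, since T1 needs no metal.

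Before booking the magnet, keep 10 µL of complex at full concentration and 25°C for three days, then check it by mass spec.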